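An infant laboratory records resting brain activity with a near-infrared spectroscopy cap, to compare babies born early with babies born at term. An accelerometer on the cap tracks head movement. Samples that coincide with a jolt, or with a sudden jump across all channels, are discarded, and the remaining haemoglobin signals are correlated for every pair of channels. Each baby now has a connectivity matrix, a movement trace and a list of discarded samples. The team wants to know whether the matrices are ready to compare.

The usual check correlates each connection with mean movement across babies, but a mean over surviving samples omits the worst movements.

Suppose n of N samples survive. Then mean movement = (sum of surviving movement values)/n. Discarded jolts contribute nothing, so babies keeping half or nearly all of their recordings can have identical means. Yet the first baby's correlations are noisier, and any artefact lingering beside the gaps can bias them. Connectivity can therefore depend on n while appearing unrelated to movement.

It follows that you need three measures: mean movement, the number discarded (N − n) and the proportion retained (n/N). Within each site, correlate each measure with every connection across babies. Shuffle the measure among babies and repeat to obtain a null distribution. Calculate the area shared by the observed and null densities, aiming for over 95% on all three.

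If any fails, revisit denoising, consider exclusions and retest before comparing groups. The cutoff is an fMRI convention, so check how much shuffled datasets overlap the null with your cap.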